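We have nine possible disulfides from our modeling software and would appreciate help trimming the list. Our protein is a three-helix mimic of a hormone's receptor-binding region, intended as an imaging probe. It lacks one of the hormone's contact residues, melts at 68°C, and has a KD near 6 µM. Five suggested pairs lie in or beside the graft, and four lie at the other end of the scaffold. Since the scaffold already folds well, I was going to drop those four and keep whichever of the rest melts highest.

That shortcut could give you the most heat-resistant variant while discarding the tightest binder. A scaffold-only disulfide at the other end can improve affinity by over an order of magnitude and surpass those around the graft.

Good folding does not exclude this. Observed KD is roughly the KD of the correctly arranged molecule divided by the fraction so arranged. Helices can slip or spread without losing helicity, making that fraction small. They are also stiff enough that closing one end could realign a graft at the other. This explanation is unproven and the examples are few, so use the following plan to find out what holds for your probe.

1. Remove the missing contact from the natural hormone by mutation, and measure its affinity. This sets your goal. If it is also near 6 µM, expect modest gains. If it is far tighter, there is room to recover.

2. Make sure the software searched the whole bundle. Retain interhelical pairs with Cβ distances around 3.5–4.5 Å and χ3 close to ±90°, provided they spare the receptor contacts and the residues that hold the graft in shape.

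3. Trim for variety of position. From your four distant pairs, keep the one that best connects the far ends of the helices running into and out of the graft. From the other five, keep one near the junctions and one anchoring the graft to the third helix.

4. Collect binding data on all three and the uncrosslinked probe together, without assigning the parent's KD to any variant. Locate each response between about 5 nM and 50 µM, then refine it with twofold dilutions centered on that protein's KD. Wait long enough to see slow dissociation.

5. Advance the variant with the best affinity and off-rate, even if another melts higher. Confirm by size exclusion and a nonreducing gel that it is not a disulfide-linked dimer. Once that is settled, a jump into the nanomolar range is believable. Judge it against the mutated hormone, and ideally verify its geometry with a receptor-bound structure.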